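A T cell can kill a tumour cell without measurably dividing in response to it. Screens that select receptors by proliferation against the tumour therefore discard some useful ones, possibly because division needs stimulation that the tumour barely supplies. Any test that demands an additional response risks losing real positives this way, as users planning projects like the following should know.

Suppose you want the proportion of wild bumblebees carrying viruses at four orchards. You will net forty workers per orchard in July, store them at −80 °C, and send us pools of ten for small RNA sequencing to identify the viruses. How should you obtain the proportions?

Carrying virus corresponds to killing, and dicing its RNA to the extra step of division. Bees that produce few fragments would be overlooked, making an orchard seem healthier than it is.

In field plants, deep libraries can look negative although most pooled individuals are RT-PCR positive, possibly through weak silencing. For your bees this is a suspicion, but don't borrow a detection limit from a strong pool. Extract bees separately and reserve some of each extract. Test all pools by RT-PCR for every candidate virus, sequencing the products. A confirmed product from a pool with a blank library would demonstrate the problem. Then test each bee in the RT-PCR-positive pools, and report positives over bees tested, with binomial intervals.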